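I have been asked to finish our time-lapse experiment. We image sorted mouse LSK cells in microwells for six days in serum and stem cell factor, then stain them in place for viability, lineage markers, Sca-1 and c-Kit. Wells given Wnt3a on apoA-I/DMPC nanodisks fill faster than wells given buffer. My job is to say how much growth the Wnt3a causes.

These growth curves arise from everything added to the well, which includes phospholipid and apoA-I. Disks without cargo can raise both total and absolute LSK counts, so the gap between my curves may have two sources. I might have expected an HDL-like particle to slow division, but that idea comes mostly from mutant or fat-fed mice and LDL-stimulated cultures, where HDL may just undo cholesterol-driven growth.

I will image three arms from each sort: buffer, empty disks and Wnt3a disks. The disk arms need identical lipids, lipid and apoA-I doses, and feeding times, with residual detergent matched throughout. At the endpoint I will count all viable cells and viable LSK cells per well.

For each count, empty divided by buffer gives the carrier effect, and loaded divided by empty gives what Wnt3a adds. I will pair the comparisons across independent sorts. Staining for β-catenin is no shortcut, since empty disks can expand cells without detectably stabilizing it. The evidence for this is thin, so my own microwells must supply the size and direction.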